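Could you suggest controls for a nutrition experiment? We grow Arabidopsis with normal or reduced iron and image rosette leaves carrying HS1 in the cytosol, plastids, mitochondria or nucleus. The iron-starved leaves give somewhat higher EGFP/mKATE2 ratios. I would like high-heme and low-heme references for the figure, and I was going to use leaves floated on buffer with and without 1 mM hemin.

Build both references by changing heme synthesis. Your proposed pair could look identical, because hemin without surfactant can leave even cytosolic readings unchanged, probably through limited uptake. Buffer alone is also just a mock.

For the high reference, feed 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for roughly 24 dark hours. This precursor should reduce the ratio. For the low reference, block its formation with 0, 125, 250 and 500 µM gabaculine for 24 hours, which should increase the ratio.

Use leaves of the same age, and express each region's summed EGFP over summed mKATE2 relative to that line's mock. Rely on the cytosolic, plastid and mitochondrial lines, as the nucleus scarcely responds. Once you see opposite shifts and a baseline unrelated to expression, you can interpret the iron effect as a relative change in labile heme.

The hemin warning rests on limited Nicotiana benthamiana evidence, and other groups' findings are mixed. Test a few of your leaves on hemin alongside the ALA series.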